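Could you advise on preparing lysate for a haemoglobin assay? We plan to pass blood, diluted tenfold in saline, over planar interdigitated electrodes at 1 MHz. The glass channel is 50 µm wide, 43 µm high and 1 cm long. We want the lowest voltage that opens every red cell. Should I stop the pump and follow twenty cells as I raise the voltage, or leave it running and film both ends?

Your first option leaves the cells free to find a resting place in a treatment that varies from spot to spot. Whenever a treatment also pushes its targets away from where it is strongest, they gather where it is weakest, and their survival says little about the setting you applied.

Your field peaks at the electrode edges. In saline at this frequency, negative dielectrophoresis drives red cells off those edges and onto the electrode centres, where they survive voltages that would destroy them if flow carried them across edge after edge. Your twenty cells would suggest too high a voltage, or none that works, and waiting longer could simply cook them.

So leave the pump running. Start at 10 µL/hr, about 1.3 mm/s in your channel, and confirm that intact cells leave with the power off. Apply your highest voltage, wait several transit times of about 8 seconds each, and score complete lysis when cells still enter but none exit or pile up over the electrodes. Switch off, see them return, and let the chip cool. Step down by about 1 V until survivors emerge, rejecting runs in which the outlet approaches 50 °C. Repeat at other speeds, since faster flow needs more voltage, and confirm your chosen pair of settings by counting cells in the effluent.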